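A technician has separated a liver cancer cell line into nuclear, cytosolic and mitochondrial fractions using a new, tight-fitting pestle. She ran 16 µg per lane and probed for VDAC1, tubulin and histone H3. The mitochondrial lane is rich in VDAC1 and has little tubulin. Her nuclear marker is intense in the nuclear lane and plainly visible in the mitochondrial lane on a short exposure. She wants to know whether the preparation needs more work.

The usual reading is that a nuclear marker among mitochondria means nuclear carryover, and it fails when the marker has a mitochondrial pool of its own. To see why, consider what the pellet collects: mitochondria, plus any nuclear debris that escaped the first spin. Within the blot's linear range, their contributions add:

Band signal = resident mitochondrial signal + carried-over nuclear signal.

For c-Jun or Jun-D, which also occupy mitochondria in some human cells, the first term is unknown. One measurement then has two unknowns, and carryover cannot be deduced.

Here the marker is histone H3, a structural component of nuclear chromatin. Mitochondrial DNA is not packaged in nucleosomes, so the first term is effectively zero, leaving:

Band signal ≈ carried-over nuclear signal.

The ordinary reading therefore holds, and this fraction is contaminated. She should resuspend it, spin at about 720 × g for 7 minutes, and pellet the upper 70% of the supernatant at 10,000 × g for 12 minutes. If a new blot still shows clear H3, she should start again with gentler homogenization.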